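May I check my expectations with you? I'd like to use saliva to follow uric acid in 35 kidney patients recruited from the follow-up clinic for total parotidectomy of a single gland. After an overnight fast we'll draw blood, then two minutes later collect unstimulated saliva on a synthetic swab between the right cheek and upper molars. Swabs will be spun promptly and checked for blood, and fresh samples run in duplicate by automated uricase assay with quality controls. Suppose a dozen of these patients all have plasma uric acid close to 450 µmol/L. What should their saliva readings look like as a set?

A swab collects whatever is secreted next to it, and the cheek beside the upper molars is where the parotid duct opens. So yours will mainly sample the right parotid. Salivary urate broadly follows plasma, and ordinarily I'd expect matching plasma values to give one loose cluster of readings.

Would the side matter? With two working glands, hardly at all. But each of your patients has had one parotid removed. Those operated on the left still have a gland emptying onto the swab. Those operated on the right don't, so their swab will pick up a little minor-gland secretion and whatever mixed saliva drifts across.

Assuming your dozen includes both, I'd expect the readings to separate by operated side despite nearly identical plasma levels. Patients with an intact right gland should group reasonably together. The others should give scanty, more erratic samples, some too small to assay, and probably lower concentrations, since parotid saliva is relatively rich in urate. I'm less sure how large that gap will be, and the groups may overlap. Duplicates and quality controls could look perfect throughout, because the assay would be accurately measuring different fluids.

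I'd change the protocol to put the swab beside each patient's remaining parotid, recording the side and the volume recovered. Check for previous radiotherapy too, since that can impair the gland you're relying on.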